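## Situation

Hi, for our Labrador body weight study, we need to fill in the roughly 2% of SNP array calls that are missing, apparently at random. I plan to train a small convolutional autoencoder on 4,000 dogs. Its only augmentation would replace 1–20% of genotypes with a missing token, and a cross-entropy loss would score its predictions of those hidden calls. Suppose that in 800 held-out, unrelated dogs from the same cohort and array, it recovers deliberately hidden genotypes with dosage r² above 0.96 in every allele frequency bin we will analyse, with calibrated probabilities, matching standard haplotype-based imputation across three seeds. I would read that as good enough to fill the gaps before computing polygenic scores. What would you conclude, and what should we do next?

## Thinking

Let's see whether the test you ran resembles the job you need done. Hiding known calls is a fair rehearsal when real gaps arise in much the same way. It could mislead if the array preferentially failed on one genotype, but your gaps look random, and 2% sits within your training range. The augmentation also leaves the remaining genotypes and their order untouched, so the network learns from real linkage patterns.

Could it be succeeding by recognising relatives? That would be a natural concern in a breed with popular sires, but your 800 test dogs are held out and unrelated. They will still share long haplotypes with the training dogs, as Labradors are known to do, and that is precisely the information imputation should use. Transfer to another breed or array might be poor, but you are staying within the same cohort and platform.

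What about a model that mostly guesses the common genotype? That can give impressive concordance at rare variants, but it cannot give dosage r² above 0.96 in every frequency bin you will analyse. Calibration answers the worry about overconfident guesses, and matching haplotype-based imputation across three seeds makes a lucky fit unlikely.

Then there is the question of whether small errors could accumulate in the score. A polygenic score is a weighted sum, and about 98% of its inputs will be observed. Losing at most about 4% of the genotype variance in the other 2% suggests an error near 0.08% of score variance. That is rough, since linkage and uneven weights alter it. A missing call at a locus with a large effect on weight could matter more for an individual dog, but random gaps make that uncommon, and a calibrated dosage is the appropriate estimate there anyway.

So I agree with you, with high confidence. The model is good enough for these gaps in this cohort, and further validation is unlikely to change that decision. Keep the observed calls, fill the missing ones with expected dosages, and compute your polygenic scores.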